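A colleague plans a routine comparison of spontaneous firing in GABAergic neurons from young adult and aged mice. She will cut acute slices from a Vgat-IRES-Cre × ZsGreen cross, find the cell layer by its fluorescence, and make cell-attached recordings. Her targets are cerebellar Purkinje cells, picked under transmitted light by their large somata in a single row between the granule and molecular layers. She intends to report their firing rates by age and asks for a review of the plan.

These are Purkinje cells, and she is choosing them by size and position. Their anatomy establishes what they are, while the fluorescence only helps her find her way around the slice.

A Vgat reporter cross causes trouble when its label is the evidence for a cell's identity. In the mouse basal forebrain, where GABAergic and cholinergic neurons are intermingled, it can also mark most of the cholinergic ones. That finding rests on one reporter in a couple of regions, and labeling differs between labs, so people working there should use adult Cre-dependent virus and check their mice with ChAT staining.

Her selection does not depend on that inference. Whether some other cell turns green through early Cre activity, reporter leak or sporadic recombination, it will not acquire the size and position of a Purkinje cell. Purkinje cells are GABAergic at both of her ages.

The plan is sound. She should record from the cross as proposed and compare firing rates between the two groups.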